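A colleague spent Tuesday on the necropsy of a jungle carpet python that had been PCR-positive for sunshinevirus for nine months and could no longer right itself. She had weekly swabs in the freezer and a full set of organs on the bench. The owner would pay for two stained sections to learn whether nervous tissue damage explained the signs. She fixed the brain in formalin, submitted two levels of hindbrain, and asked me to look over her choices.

Sampling the organ that the signs point to is customary, and it can fail when the aim is to grow sunshinevirus months into infection. Damaged brain may yield nothing, so cultures are better spent on a filtered oral-cloacal swab with the highest qPCR load of a series, and on pooled liver and kidney. Here, however, the order is for stained sections. Nothing has to grow, and the brain is where lesions are most consistently found. Her choice of hindbrain is right, and the sections should be cut as submitted.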